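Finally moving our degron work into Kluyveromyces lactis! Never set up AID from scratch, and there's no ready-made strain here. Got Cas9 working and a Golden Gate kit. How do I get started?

I'd go straight to AID2, which pairs OsTIR1(F74G) with 5-Ph-IAA. It gives much less basal degradation than classic AID and needs far less ligand. TIR1 should work with the conserved K. lactis SCF machinery, but treat these S. cerevisiae conditions as starting points.

1. Make your parts. You need yeast codon-optimised OsTIR1(F74G) and an mIAA7 or AID* tag with a flexible linker and 3xFLAG, all free of your kit's restriction sites.

2. Build one parent strain. Integrate a single copy of TIR1 under a moderate constitutive promoter, comparable to S. cerevisiae ADH1. In that yeast, a very strong promoter such as TDH3 can increase basal degradation and leave more target after treatment, though the best level in K. lactis may differ. LAC4 is a convenient site if you don't need growth on lactose. Give TIR1 a Myc tag so you can confirm expression.

3. Allow for strong end joining. Use 500 to 1,000 bp homology arms, make sure the edit destroys the guide site, and check both junctions. If correct clones are rare, delete KU80, unless you study repair or telomeres.

4. Tag a control alongside your first target. Choose an essential nuclear protein that depletes well in S. cerevisiae, such as Rpb1, so that growth reports on function. Tag the C terminus unless it is functionally important, and keep two clones plus a version without TIR1.

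5. Test depletion. Prepare 10 mM 5-Ph-IAA in DMSO and store it dark at -20°C. Treat log-phase cells at 30°C with 1 µM or DMSO, and collect TCA extracts at 0, 15, 30, 60 and 120 minutes. Aim for 90% loss within an hour, and spot cells on plates with and without ligand.

If depletion is weak, try 5 to 10 µM, check TIR1 expression, then move the tag or use three mini-AID copies. If protein is low before treatment, look at the strain without TIR1. Normal levels there call for a weaker TIR1 promoter, while low levels implicate the tag. Building a second parent with a weaker promoter now lets you compare depletion and could save you a round of editing.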